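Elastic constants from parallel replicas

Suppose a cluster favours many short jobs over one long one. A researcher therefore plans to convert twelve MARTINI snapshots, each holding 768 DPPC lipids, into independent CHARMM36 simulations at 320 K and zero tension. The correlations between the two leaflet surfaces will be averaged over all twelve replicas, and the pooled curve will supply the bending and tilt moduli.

Count the usable wavevectors before launching replicas. Estimate qd, the wavevector where the leaflets decouple, from a CHARMM36 pilot's leaflet cross-spectrum. For box side L and integers i and j, at least four distinct nonzero values of (2π/L)√(i² + j²) must lie below 0.9qd. Because qd drops from roughly 1.1 nm⁻¹ in MARTINI to 0.8 in CHARMM36, this 15.6 nm box goes from four to two, and every replica repeats those two. A reasonable first bet is 1,800 lipids. Try that size, and replicate it once the moduli withstand changes of time block and cutoff.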